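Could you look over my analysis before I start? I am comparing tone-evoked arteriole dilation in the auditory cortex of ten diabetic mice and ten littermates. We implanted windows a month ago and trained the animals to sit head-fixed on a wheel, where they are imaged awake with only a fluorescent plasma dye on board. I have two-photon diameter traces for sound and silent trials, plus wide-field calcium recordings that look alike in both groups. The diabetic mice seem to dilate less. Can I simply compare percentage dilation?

An arteriole's response depends on its smooth muscle as well as on nearby neurons, so a drug can suppress dilation while calcium signals look healthy. This matters under chlorprothixene sedation, which can nearly abolish dilation and hide group differences. Mice that cannot be awake are better kept on about 1% isoflurane without it.

Your mice are awake and have received only dye, so there is no sedative to distort the comparison. Go ahead as you intended.

Match vessels for size and depth, and average the trials for each one. Calculate 100 × (peak diameter − baseline diameter) / baseline diameter, then compare the groups with the mouse as the unit of analysis. Report baseline diameter, onset time and peak time too, and check that running was similar between groups.

Labs report mixed results on those drug effects, so verify any preparation, including yours, by confirming that control dilation clearly exceeds the fluctuations in silent trials. If it does, a reliably smaller response in the diabetic mice can be read as impaired dilation.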